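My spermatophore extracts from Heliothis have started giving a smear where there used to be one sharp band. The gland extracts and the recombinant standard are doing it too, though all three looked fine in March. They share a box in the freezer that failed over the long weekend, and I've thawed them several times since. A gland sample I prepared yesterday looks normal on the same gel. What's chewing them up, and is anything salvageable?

The thaw is almost certainly responsible, helped by the repeated freezing and thawing since. Your fresh sample clears the gel and running buffer. The extracts carry their own proteases, while the standard could have suffered from trace host proteases, microbial growth or aggregation.

Run the old samples beside a fresh one, heated in sample buffer with new DTT, and see where the smear lies.

- A smear below the original band means proteolysis, which is the likeliest outcome and is irreversible.
- A smear above it, or material in the well, means aggregation. Try 50 to 100 mM DTT with 8 M urea in SDS buffer at room temperature, which may recover a band for blotting.

The old extracts may still serve for protein identification by mass spectrometry, but I wouldn't trust them for quantification or activity. If some full-length standard remains, you could repurify it and measure its concentration again, though replacing it is usually easier. Look first for aliquots in another freezer, or samples already boiled in SDS buffer, which may have survived better. Spermatophore samples you can't replace are worth keeping until you have tested them.

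Make new extracts on ice with a protease inhibitor cocktail, boil a portion immediately in sample buffer, and store single-use aliquots at minus 80 °C, split between two freezers. Aliquot yesterday's preparation now.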